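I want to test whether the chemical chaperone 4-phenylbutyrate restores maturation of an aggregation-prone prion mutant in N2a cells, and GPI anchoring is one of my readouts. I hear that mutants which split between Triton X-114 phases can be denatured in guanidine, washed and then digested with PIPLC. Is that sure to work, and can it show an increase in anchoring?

Best answer: Yes, it detects anchors on such mutants in N2a cells. The native split alone cannot, because anchored mutants can stay partly aqueous. Denature in 3 M guanidine hydrochloride, dilute with Triton X-114 buffer, separate at 37°C and discard the aqueous phase. Digestion works after that removal, but fails after mere dilution to about 0.5 M. Redilute the detergent phase and repartition after incubation with and without PIPLC.

Much released signal goes missing, so you won't obtain an anchored fraction. Use this to confirm anchorage in both conditions, and judge rescue by glycan maturation and surface delivery.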